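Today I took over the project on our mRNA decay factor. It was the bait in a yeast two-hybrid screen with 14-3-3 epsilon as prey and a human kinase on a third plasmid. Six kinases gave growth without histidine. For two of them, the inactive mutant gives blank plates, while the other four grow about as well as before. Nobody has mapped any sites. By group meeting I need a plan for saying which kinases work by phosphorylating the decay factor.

My first impulse is to cross off four, but what would their plates look like if they did phosphorylate the bait? Possibly just the same. Epsilon binds plenty of kinases, and one that also touches my bait could hold the pair together well enough for growth. I'll write "activity dispensable in yeast, phosphorylation unknown".

After a repeat with empty-prey controls, every surviving hit goes into HEK293 cells. Each gets three conditions, with bait plus active kinase, inactive kinase or vector, and I'll blot for even expression. I'll immunoprecipitate bait and normalize phosphoprotein stain to total protein, which gets around the unmapped sites. Matching lysates go over GST-epsilon beads to give bound bait per input.

My rule is that the active form must beat both controls on both measures by more than the replicates vary. The two tidy hits have to earn their place too. Anything negative is only "not detected", since one site could vanish in the background staining.

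I'll also test kinase binding to epsilon by co-immunoprecipitation, though a positive result won't disqualify anything.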